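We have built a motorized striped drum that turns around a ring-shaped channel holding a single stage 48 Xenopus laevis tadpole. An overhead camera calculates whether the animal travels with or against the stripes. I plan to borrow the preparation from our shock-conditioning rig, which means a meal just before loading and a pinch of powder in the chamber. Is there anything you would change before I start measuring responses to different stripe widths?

The meal before loading is what stands out. It supports learning in your conditioning rig, but sated tadpoles tend to stop swimming, and even a camera cannot assign a travel direction to a stationary animal. Visible stripes could therefore appear invisible. House the tadpoles in clean medium with nothing to eat for the preceding 24 hours, leave the powder out of the channel, and feed them on unloading. This timing comes from bench practice, so try a small batch first and check that they stay well and mostly keep moving.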